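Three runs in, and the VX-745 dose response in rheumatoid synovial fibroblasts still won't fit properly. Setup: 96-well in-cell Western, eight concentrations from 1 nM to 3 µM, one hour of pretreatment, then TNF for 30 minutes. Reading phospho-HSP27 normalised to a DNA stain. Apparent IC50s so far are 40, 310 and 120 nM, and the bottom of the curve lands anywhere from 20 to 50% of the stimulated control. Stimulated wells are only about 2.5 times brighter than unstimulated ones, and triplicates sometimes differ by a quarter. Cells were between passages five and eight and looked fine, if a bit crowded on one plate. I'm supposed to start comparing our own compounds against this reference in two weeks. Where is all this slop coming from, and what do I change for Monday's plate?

My best bet is the narrow assay window. At 2.5-fold stimulation, unstimulated wells already sit at 40% of control, so your plateaus may represent full inhibition, and 25% scatter swamps the fit.

- Background is the first suspect. Subtract no-primary wells before DNA normalisation and titrate the primary.
- Basal p38 activity may be high, as the 20% plateau suggests. Rest cells overnight in 0.5% serum and add TNF as a warm concentrate without changing medium.
- Uneven density or cell loss adds scatter. Use one donor and passage at about 80% confluence, fill edge wells with PBS and wash gently. Check your existing DNA images for bare patches.

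Use Monday's plate for optimisation. Compare unstimulated, TNF at 10 ng/mL, and TNF plus 3 µM VX-745, at 15 and 30 minutes with two primary dilutions, in triplicate. Add no-primary wells and IL-1β at 1 ng/mL, which often stimulates more strongly. Bright no-primary wells implicate blocking or secondary, while inhibitor wells far below unstimulated indicate basal activity.

Take the best condition, ideally with Z′ near 0.5, into ten-point, threefold curves from 10 µM at constant DMSO. Normalise between TNF and fully inhibited controls, and aim for IC50s within threefold across runs. If the window stays narrow by Friday, switch to a phospho-HSP27 lysate immunoassay.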